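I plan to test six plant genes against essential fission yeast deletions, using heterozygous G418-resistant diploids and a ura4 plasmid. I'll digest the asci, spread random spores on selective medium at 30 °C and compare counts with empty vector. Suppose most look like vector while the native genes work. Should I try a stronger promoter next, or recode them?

**Best answer:** Both options assume that failing to stand out in a mass plating means failing to live. A count made against background favours vigorous survivors, and feeble ones may go unnoticed. Your native controls would show only that strong rescue is visible, so you could end up rebuilding plant constructs that already work.

In budding yeast, the corresponding shortcut, Magic Marker plating, can overlook around a third of true rescues, partial ones and even native genes among them. Stray colonies probably hide some. Reports from other labs are mixed, and for fission yeast this is only a suspicion, which tetrads would settle.

So first dissect every negative, with both controls, on nonselective medium, and give tiny colonies a week. Begin with twenty tetrads, but aim for about fifteen wild-type spores carrying the plasmid, since roughly as many deletion spores should then have received it. Fission yeast plasmids pass poorly through meiosis, so expect to need more. Score recurring small or third survivors as rescued when they are G418-resistant, grow without uracil and die on 5-FOA.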